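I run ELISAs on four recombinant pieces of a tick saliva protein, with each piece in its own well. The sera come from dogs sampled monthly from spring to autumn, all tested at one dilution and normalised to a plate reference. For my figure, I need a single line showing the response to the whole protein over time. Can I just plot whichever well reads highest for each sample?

First see whether the four pieces move together. One could be near the ELISA's ceiling from spring onwards, giving you a flat line while antibodies to the others rise. It would always rank first, so a consistent winner proves little.

Correlate the log signals across months for every pair within each dog, average the correlations, and plot each piece. If a high, flat piece overshadows changing ones, plot (x₁ + x₂ + x₃ + x₄)/4 each month, where each x is a normalised log signal. Keep the high piece in that average.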